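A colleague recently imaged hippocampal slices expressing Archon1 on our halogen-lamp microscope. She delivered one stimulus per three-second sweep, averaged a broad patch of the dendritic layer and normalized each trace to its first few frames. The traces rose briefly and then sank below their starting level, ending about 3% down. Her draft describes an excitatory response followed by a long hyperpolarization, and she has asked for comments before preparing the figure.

The hyperpolarization is not yet supported, because fading alone could produce that decline. Archon1 is known for stability in laser-illuminated single cells, but lamp-lit tissue averages can lose several percent in seconds and drift more than ArcLightD or chi-VSFP recordings. Weak excitation may let fading autofluorescence dominate. That explanation is untested and the evidence for the ranking is slight, so she should check on this microscope.

The essential addition is a set of sweeps with the stimulator off, matched for field, light and duration. She should report their unfiltered loss, 100 × (F_start − F_end) / F_start, together with starting brightness and counts lost. Unlabeled slices viewed through the same filters will indicate the background's share.

She should then subtract the stimulator-off trace from the evoked trace and divide by resting fluorescence. Treating a separate stimulator-off sweep in the same way will reveal how much error remains. Only a late dip that clearly exceeds that error deserves a physiological interpretation. The early peak may well be sound.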